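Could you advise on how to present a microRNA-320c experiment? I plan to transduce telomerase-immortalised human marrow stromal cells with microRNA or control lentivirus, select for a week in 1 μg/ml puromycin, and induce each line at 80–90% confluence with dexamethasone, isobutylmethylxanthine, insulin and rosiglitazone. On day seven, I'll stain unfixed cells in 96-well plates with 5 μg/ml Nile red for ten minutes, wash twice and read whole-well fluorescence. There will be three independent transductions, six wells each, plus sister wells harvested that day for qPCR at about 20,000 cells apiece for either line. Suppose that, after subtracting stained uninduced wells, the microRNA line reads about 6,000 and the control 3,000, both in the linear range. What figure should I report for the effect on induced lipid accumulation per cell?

Nile red fluoresces weakly in water and strongly in lipid, so a plate reader adds up the stained lipid across the well. Subtracting stained uninduced wells removes the plate background and the approximate contribution from membranes and basal lipid. What remains is the induced lipid signal, which depends on both the amount per cell and the number of cells.

So my first thought is whether the microRNA line could simply have more cells. A microRNA can alter proliferation or survival, and inducing at similar confluence wouldn't guarantee similar numbers a week later. To explain your result, though, it would need about twice as many cells on the day of staining. Your sister wells, harvested that same day, contain about 20,000 cells for either line. That is the comparison we need, and a counting error of perhaps 10–20% would come nowhere near accounting for a doubling.

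The arithmetic is then straightforward. Dividing 6,000 and 3,000 by 20,000 gives about 0.30 and 0.15 fluorescence units per cell. The denominators cancel, and with both readings in the linear range, the ratio is 2.0.

For presentation, I'd average the six wells within each transduction, calculate the microRNA-to-control ratio for each, and show those three points with their geometric mean and a confidence interval calculated on the log scale. Your n is three. Label the axis as background-subtracted Nile red fluorescence relative to control, and give the sister-well counts in the legend. The value is an average over all the cells, so it covers both more cells becoming adipocytes and each adipocyte storing more lipid.

I'd report that microRNA-320c increased induced lipid accumulation per cell about twofold, or by roughly 100%, relative to the control lentivirus at day seven, as measured by Nile red.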